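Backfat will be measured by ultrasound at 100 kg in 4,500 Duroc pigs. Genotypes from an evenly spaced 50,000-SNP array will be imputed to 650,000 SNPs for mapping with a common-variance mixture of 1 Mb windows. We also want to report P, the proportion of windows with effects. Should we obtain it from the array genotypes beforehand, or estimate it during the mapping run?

The second option multiplies the explanatory variables thirteenfold without adding an observation. Extra freedom of that kind can let irrelevant sets of variables mimic chance variation and be scored as real. Imputation doesn't move any causal locus, but it could make empty windows appear to explain backfat, exaggerating how widely its genes are scattered.

In simulated cattle, dense common-variance fits can include almost all windows, probably by this route, while window-specific variances leave P close to its starting point. For pigs this is a suspicion, but enough to favour your first option, with a check.

1. Fit the array SNPs with a common variance, expecting ten SNPs per included window, from starting P values of 0.04 and 0.4.
2. Do likewise for traits simulated on these pigs with known P. If recovery fails, try thinning further or report a range of assumed values.
3. Otherwise, fix P at the backfat posterior mean for the imputed run. Keep the windows, expect two SNPs per included window, and recalculate the variance prior.
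4. Repeat the mapping at both credible limits of P.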